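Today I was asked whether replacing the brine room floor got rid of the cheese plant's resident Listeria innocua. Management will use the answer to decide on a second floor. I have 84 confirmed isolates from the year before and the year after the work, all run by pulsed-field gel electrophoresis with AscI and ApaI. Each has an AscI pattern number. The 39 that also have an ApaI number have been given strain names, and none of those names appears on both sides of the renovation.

Forty-five isolates have AscI patterns but no strain name. Whole L. innocua clones can be untypeable with ApaI, so a surviving resident could be sitting among them. I'll regroup all 84 by AscI, then repeat each failed digest once from a fresh plug beside a control known to cut with ApaI. If the control cuts and that plug digests only with AscI, "ApaI non-typeable" becomes part of its pulsotype. Only then can I compare the two years. I'll mark matches resting on one enzyme and remember that reintroduction could also explain them.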